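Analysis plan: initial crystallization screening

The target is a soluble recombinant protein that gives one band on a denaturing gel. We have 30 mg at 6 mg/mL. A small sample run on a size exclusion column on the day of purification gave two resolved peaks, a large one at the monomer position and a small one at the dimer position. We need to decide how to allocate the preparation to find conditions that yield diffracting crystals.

The usual choice is to screen the large peak alone, or to merge the peaks if each regenerates the other. Both choices risk missing the only form that crystallizes. Resolved peaks mean that any exchange is slow relative to the run, so fresh pools are different samples. The first trace may also be far from equilibrium, and a minor dimer can become the major species after a few days in the cold.

1. We will hold 10 to 15 mg at 4 °C without diluting it, since dilution favours monomer.
2. We will fractionate the rest, pool each peak without the valley, and set trays immediately. Spare protein will be flash-frozen at once in small aliquots.
3. We will analyse the reserve daily for at least three days at constant concentration and injection volume, calculating dimer fraction = dimer area / (monomer area + dimer area). Reducing and nonreducing gels will check for proteolysis and disulfide linkage.
4. We will fractionate the reserve when that fraction levels off. We will abandon ageing if the ratio stays constant, void material grows or recovery falls.
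5. Plates will be ready before this run, so that the pools can be concentrated and dispensed straight away. Both species will receive the same screens at equal mass concentration and temperature. All ageing must precede this separation, because a refrigerated pool may lose its ability to crystallize.
6. We will rerun each pool after one and three days, and check a thawed aliquot. If the species interconvert, later trays will use only fresh or promptly frozen material.
7. We will record species and time since elution for every tray, and keep trays for months. A hit that stops reproducing will first be retried with freshly separated protein.

Support for this approach is qualitative and limited to one protein, so our own time course and paired screens will decide which species we pursue.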